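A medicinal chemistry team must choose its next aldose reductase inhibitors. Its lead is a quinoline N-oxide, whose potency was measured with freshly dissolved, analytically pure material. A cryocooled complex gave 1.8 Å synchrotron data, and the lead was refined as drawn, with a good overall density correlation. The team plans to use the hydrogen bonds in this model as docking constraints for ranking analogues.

Question 1. What must be settled before choosing constraints?

The team must establish which ring atom carries the oxygen in the crystal. It can migrate to carbon, apparently under irradiation, most likely forming a 2-quinolone. This shifts it about 2.6 Å and makes the nitrogen a hydrogen-bond donor. Neither purity nor overall correlation excludes this. Evidence is scant and the frequency unknown.

Question 2. How should they settle it?

They should calculate a simulated-annealing omit map without ligand or pocket waters and confirm the ring's orientation. After N-oxide refinement, negative density on oxygen plus positive density 1.2–1.4 Å from an adjacent carbon suggests migration, whereas negative density alone suggests loss. They should refine plausible candidates identically, each with its own restraints, comparing difference peaks, oxygen B-factors and hydrogen-bond partners. R-free cannot decide.

Question 3. What follows for docking?

If the quinolone fits, they should model it and report both compounds. Its carbonyl and N–H contacts cannot explain the lead's potency and should not become constraints. Oxygen on nitrogen supports the existing model, while ambiguous density leaves those contacts provisional.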